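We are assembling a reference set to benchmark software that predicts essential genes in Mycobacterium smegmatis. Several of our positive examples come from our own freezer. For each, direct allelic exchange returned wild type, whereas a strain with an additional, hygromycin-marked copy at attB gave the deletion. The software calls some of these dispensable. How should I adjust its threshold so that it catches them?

Check those labels before tuning anything, because the software may be right. Your experiments scored whether mutants could be isolated through recombination and counterselection, and a mutant that grows well can fail that test. The frequency of such errors is unknown, so you cannot simply apply a correction factor.

Test all the genes labelled this way, including those the software agrees with. For each confirmed deletion strain, run matched transformations with equal DNA amounts of a kanamycin attB vector, with and without the gene. Plate under the benchmark's growth conditions with kanamycin as the sole antibiotic, allowing time for late colonies. Keep those that have lost hygromycin resistance, establish their genotypes by PCR and Southern blot, and calculate confirmed exchanges per microgram.

Retain the essential label where exchange requires the gene. Relabel as dispensable where the empty vector performs comparably. Leave out the unresolved cases while you sequence very rare nulls for suppressors or use depletion on strains that exchange with neither vector. Then fit your threshold to the corrected set.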